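A bacteriologist would ordinarily assume that a reporter enzyme's activity follows the gene switch controlling it. With oxidants, however, induction can read too low, probably because they damage the enzyme or hamper its synthesis, and the shortfall differs between agents. In general, a treatment that acts on the reporter distorts the apparent response.

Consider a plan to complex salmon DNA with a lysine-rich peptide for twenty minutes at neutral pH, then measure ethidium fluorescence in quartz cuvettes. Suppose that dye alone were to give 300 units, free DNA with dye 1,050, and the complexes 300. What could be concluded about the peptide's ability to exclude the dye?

The peptide meets ethidium just as the oxidant meets the enzyme, so some apparent protection could be suppression of the reporter. For this peptide that remains a suspicion, but PNIPAm-graft-PEG-block-polylysine copolymers can quench ethidium by about a quarter in the absence of DNA. Equality with dye alone therefore does not establish complete exclusion.

The bacteriologist may have to switch to measuring RNA, whereas here a better blank gives an approximate correction. Read peptide plus dye without DNA, matching concentration, buffer and incubation. If this blank gave 300, the original interpretation would stand. If it gave 225, relative fluorescence would be 100 × (300 − 225)/(1,050 − 300), or 10%. The denominator keeps the dye-only value because the reference contains no peptide. Prepare such a blank for every peptide concentration before stating any percentage.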